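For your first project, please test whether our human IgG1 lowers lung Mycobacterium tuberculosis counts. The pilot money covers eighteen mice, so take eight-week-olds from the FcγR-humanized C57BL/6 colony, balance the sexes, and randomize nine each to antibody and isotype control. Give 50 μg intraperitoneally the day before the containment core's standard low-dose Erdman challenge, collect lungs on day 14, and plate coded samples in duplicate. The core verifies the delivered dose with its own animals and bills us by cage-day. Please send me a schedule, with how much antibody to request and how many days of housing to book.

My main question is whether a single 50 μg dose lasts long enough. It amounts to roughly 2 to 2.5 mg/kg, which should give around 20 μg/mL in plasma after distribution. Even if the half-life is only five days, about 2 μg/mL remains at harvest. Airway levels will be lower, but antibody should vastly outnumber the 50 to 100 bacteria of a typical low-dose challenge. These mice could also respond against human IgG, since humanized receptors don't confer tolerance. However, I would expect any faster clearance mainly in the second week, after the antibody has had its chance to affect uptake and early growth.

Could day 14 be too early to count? That depends on whether the familiar wild-type growth curve holds in this strain. Nothing about the receptors would predict a difference, but experimental data from these mice suggest that lung burdens can run low at two weeks and approach normal by about four. Low control counts could leave little room to see protection. The observation has limited support and may vary between colonies, so I'll check that our isotype counts are far enough above the detection limit to show a reduction.

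With one harvest available, I recommend day 21, adding a second 50 μg dose to cover the longer exposure. The mice would transfer on day −7, be injected on day −1, be challenged on day 0 and be injected again on day 10. Please request 1.2 mg each of antibody and isotype, covering 900 μg plus losses. Four single-sex cages for 29 days inclusive come to 116 cage-days. I'll count the coded plates between days 42 and 49, then unblind.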